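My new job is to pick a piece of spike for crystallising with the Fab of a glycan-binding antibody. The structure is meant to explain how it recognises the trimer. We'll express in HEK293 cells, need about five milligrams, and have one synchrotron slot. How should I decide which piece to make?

I'm going to let a fragment represent the whole, and my instinct is to reach it by cutting in stages. But each cut creates a different molecule. Its epitopes may be more or less accessible, or its sugars differently processed, though neither account is confirmed. So both its failures and its successes may belong to that construct alone.

I could therefore lose twice. A silent S1 might make me reject a suitable domain, or a binding domain might yield a handsome structure of a contact the trimer doesn't need.

Since an antibody can fail on S1 and still bind the N-terminal domain strongly, with both from HEK293 cells, I'll buy that domain and the receptor-binding domain at the outset. They go on one plate with S1, S2 and trimer, using the antibody in its native isotype.

Before scaling up a binder, I'll remove every N-linked site separately, including the complex-type ones, and compare titration areas with wild type. Candidates then get knocked out in soluble trimer, individually and jointly, alongside a construct lacking the region. I'll commit to five milligrams when the trimer results support the fragment's.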